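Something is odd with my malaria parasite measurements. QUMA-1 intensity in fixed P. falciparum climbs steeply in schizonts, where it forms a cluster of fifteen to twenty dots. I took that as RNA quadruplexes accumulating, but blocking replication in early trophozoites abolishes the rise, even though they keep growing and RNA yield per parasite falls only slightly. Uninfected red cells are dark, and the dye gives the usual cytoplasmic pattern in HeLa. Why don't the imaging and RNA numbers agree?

Most likely, QUMA-1 is reporting DNA in your schizonts. Fifteen to twenty dots matches their nuclear count, and blocking replication prevents that DNA accumulating while largely sparing RNA. The dye's RNA selectivity in HeLa does not appear to carry over to fixed P. falciparum, so whole-parasite intensity overstates the RNA signal. The reason is uncertain, but telomeric DNA quadruplexes may outshine the sparse ones in its guanine-poor RNA.

I would test it in this order:

1. Co-stain with DAPI, including single-stain controls for bleed-through. Dots that coincide with nuclei and a total signal proportional to DNA content point towards DNA binding.
2. Split one fixed, permeabilised schizont sample into buffer-only, DNase I, RNase and double-digested treatments, then stain. Start with about 120 U/mL DNase in its magnesium-containing buffer or 100 µg/mL RNase A plus RNase T1, for an hour at 37°C. Confirm digestion by loss of DAPI or an RNA stain, respectively. Signal surviving both suggests nonspecific binding or incomplete digestion.
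3. If DNase removes the dots, you can titrate QUMA-1 down two- to tenfold, though there may be no concentration that leaves only RNase-sensitive signal. If RNase removes them instead, you may have nuclear RNA that scales with nuclear number, which bulk yield, being mostly ribosomal RNA, would miss.

If titration fails, include DNase routinely for every stage and quantify the RNase-sensitive remainder as candidate RNA quadruplexes. Masking nuclei is less reliable because they fill so much of a schizont. For now, don't interpret the rise as RNA quadruplex accumulation. For independent evidence, use rG4-seq on DNase-treated RNA to show capacity to fold, or in-cell chemical probing to assess folding in living parasites.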